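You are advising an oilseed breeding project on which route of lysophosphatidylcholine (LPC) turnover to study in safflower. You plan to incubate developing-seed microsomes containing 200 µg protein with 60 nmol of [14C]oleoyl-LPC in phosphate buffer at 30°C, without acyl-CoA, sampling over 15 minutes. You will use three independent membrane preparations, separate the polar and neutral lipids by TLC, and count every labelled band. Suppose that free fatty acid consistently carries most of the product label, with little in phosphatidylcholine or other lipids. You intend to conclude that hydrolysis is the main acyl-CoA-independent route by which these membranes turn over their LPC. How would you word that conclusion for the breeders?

The label enters as LPC, partitions into the microsomes, and can leave that pool by hydrolysis to fatty acid or by acyl transfer to form phosphatidylcholine and other lipids. Glycerophosphocholine is lost in the aqueous phase but carries no label. Incomplete extraction of LPC would affect the substrate balance without reordering the products, and counting every band covers the remaining fates. Fatty acid could arise through labelled phosphatidylcholine, although little label there throughout the time course makes that less likely.

The more consequential step is the first. Microsomes containing 200 µg protein might hold roughly 100 to 200 nmol of phospholipid, of which LPC would normally be a few percent at most. Adding 60 nmol therefore probably raises the pool tenfold or more and makes a detergent lipid a major membrane component. The volume is unstated, but dilution within ordinary assay volumes would not remove the concern, since oleoyl-LPC partitions strongly into membranes.

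That load could change which route wins. A high-affinity transfer enzyme might dominate at native LPC levels yet saturate here, while a high-capacity hydrolase keeps accelerating. Disturbing the bilayer could also inhibit or stimulate either activity. Conversely, transfer between two LPC molecules could benefit from the extra substrate, so the direction of any bias is uncertain. Three preparations establish reproducibility, but all share the same load. The result thus supports a ranking for added LPC in this assay, while the intended conclusion concerns the membranes' own small pool.

Tell the breeders: “When safflower seed microsomes were given a large excess of oleoyl-LPC (300 nmol per mg protein) without acyl-CoA, hydrolysis was the main route detected. We are confident of this under those conditions. Because so much LPC risks altering the membranes and the balance between enzymes, the result does not establish which route dominates at natural LPC levels.”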